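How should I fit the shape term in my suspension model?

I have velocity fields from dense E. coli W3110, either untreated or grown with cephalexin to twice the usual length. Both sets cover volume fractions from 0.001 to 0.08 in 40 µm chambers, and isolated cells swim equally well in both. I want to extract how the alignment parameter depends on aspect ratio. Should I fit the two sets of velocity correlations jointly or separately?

Best answer: Hold off on either fit, because your treatment may have changed stickiness along with shape. Cephalexin elongation can strongly increase aggregation through Antigen 43, the adhesin encoded by flu. Your alignment parameter would absorb that effect. Clumps might raise correlations, though the bias has no established sign or size that you could correct for. Isolated swimmers rarely meet, so they cannot reveal it.

1. Inspect both preparations for clumps at 0.08, after your longest recording time.
2. If both stay dispersed, fit the data you have. If Antigen 43 makes them clump, record both lengths again in Δflu.
3. Verify that untreated Δflu resembles its parent in collective motion and chemotaxis, and that elongated Δflu swims normally without clumping.

Then fit jointly at matched volume fraction, supplying the swimming speed measured at each density. Leave the sign of the shape term free. Without adhesion, doubling length can weaken collective motion in chambers as deep as yours, although you should not extrapolate that to long filaments.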